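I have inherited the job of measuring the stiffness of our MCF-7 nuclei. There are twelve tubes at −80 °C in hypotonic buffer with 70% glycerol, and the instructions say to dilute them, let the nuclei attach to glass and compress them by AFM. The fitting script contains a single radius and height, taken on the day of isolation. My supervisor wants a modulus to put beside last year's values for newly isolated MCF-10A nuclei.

Those fixed dimensions have to go. Returning the nuclei to their old buffer does not guarantee their old size: they could still be missing about a quarter of their width and a third of their height.

For every nucleus, I will average the two optical axes and halve that to get R. The difference between probe contact on the nucleus and on nearby glass gives h. The adhesive contact radius, √(R(2R − h)), then goes into a two-plate model that includes adhesion.

Even correct geometry will not make last year's values a fair comparison. Apparent modulus tends to rise as radius falls, so shrinkage might roughly double it. That is only an extrapolation, which I can check by splitting a new preparation and measuring at least 20 nuclei fresh and 20 thawed. Familiar behaviour, such as a softer response at shallow indentation, would not prove that size was preserved.

I will ask for both lines fresh or both stored identically, match indentation and frequency, and plot modulus against radius.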